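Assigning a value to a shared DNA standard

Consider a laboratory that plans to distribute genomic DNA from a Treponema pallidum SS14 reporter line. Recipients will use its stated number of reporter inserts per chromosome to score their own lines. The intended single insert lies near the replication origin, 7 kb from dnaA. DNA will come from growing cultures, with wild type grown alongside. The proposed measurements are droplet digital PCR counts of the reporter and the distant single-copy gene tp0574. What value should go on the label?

The label should give an insert number established against a neighboring gene. In SS14, a lone insert at this site reads about one-third to two-thirds too high against tp0574. Printing that ratio would suggest extra inserts and pass the mistake to every recipient. Measuring against nearby dnaA removes most of the excess.

1. Confirm that dnaA is absent from the vector, including its homology arms.
2. Digest the DNA with a restriction enzyme that separates any tandem inserts and leaves all amplified targets intact.
3. Calculate λ = −ln(negative droplets/total droplets) for each assay. At equal DNA input, the copy estimate is λ_reporter/λ_dnaA.
4. Measure the native insertion site against dnaA in replicate wild-type samples harvested in the same way. Their spread defines the single-copy range. Even against dnaA, one copy can read about a fifth to either side of 1.
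5. Search for additional copies if the reporter reproducibly exceeds that range. Regardless of the ratio, test for vector backbone and verify the locus by whole-locus PCR or sequencing.

A line that passes should be labeled as having one insert, with dnaA named as the reference.

A reader might ask, "Why does the distant gene give a high answer, and do I need to know before I print the labels?" The likely reason is that chromosomes caught partway through replication carry more copies of sequences near the origin, even in cells that take over a day to double. It is also possible that the tp0574 assay undercounts. The advice is the same in both cases, because the dnaA ratio compares adjacent DNA and leaves out the tp0574 assay altogether. Assign the value using dnaA and the wild-type range, and tell recipients with inserts at this site to score their lines the same way.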